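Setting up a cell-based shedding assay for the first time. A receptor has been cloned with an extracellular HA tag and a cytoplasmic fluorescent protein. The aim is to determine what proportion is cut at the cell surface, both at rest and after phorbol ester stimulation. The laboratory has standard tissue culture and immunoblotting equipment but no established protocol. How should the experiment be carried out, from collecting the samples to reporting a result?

Measure the released HA-tagged ectodomain in the medium and the remaining receptor in matched lysates by immunoblotting.

Seed six-well plates and transfect 24 to 48 hours beforehand. Wash twice, then add 1 ml serum-free medium containing DMSO or 100 nM PMA for 30 to 60 minutes. Include untransfected cells and wells pretreated for 30 minutes with 10 µM batimastat, kept present throughout, to test metalloprotease dependence. Resting shedding may need an additional four-hour collection.

Chill and clear the medium, then concentrate it by ultrafiltration or TCA precipitation. Lyse cells in RIPA buffer with protease inhibitors and 10 mM 1,10-phenanthroline to prevent cleavage after lysis. Run known fractions of medium and lysate on one gel and probe for HA within the linear range. Probe lysates for the fluorescent protein to confirm the stub, but treat it as supporting evidence because it is often degraded.

Correct for the fractions loaded, then calculate percentage shed as medium HA divided by medium plus full-length lysate HA, multiplied by 100. This assumes that both forms are recovered and detected equally, so check that the HA gained in the medium after PMA roughly matches the full-length signal lost relative to the batimastat wells. Report the collection time, mean and standard deviation from three independent experiments, and fold stimulation.

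That denominator includes intracellular receptor. For the surface proportion specifically, label cells on ice with membrane-impermeant biotin, quench, and stimulate at 37°C. Capture both samples on streptavidin and compare released HA with surface HA at time zero.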